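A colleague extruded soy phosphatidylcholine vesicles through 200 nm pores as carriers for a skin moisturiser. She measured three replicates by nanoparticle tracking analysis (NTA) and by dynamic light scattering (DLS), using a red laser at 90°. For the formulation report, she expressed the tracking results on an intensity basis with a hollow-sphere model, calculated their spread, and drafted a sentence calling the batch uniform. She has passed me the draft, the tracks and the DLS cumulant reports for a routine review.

The detail that matters is the vesicle size in relation to the optics. Her thin-shell weight, d⁴[sin(qd/2)/(qd/2)]², where d is diameter and q is the scattering vector, peaks near 225 nm and vanishes near 350 nm. It probably trims both tails of this batch's distribution.

Expect a relative variance converted this way to fall about 40% below the DLS polydispersity index (PDI), with little benefit to the means. A value just under the customary 0.1 cutoff can accompany a PDI near 0.2. She should therefore withdraw the converted width as evidence of uniformity and redo the comparison as follows.

1. Recover the number-weighted distribution from the tracks by iterative maximum likelihood. Begin with equal bin weights, and stop when chi-squared between the observed and predicted histograms of mean squared displacement changes by under 1%. Sizing tracks individually usually exaggerates the spread. A lognormal fit usually understates it and is acceptable only with comparable likelihood.
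2. Normalise the counts as pᵢ = Nᵢ/ΣNᵢ, and apply no scattering weight.
3. Compare m = Σpᵢdᵢ with the cumulant diameter.
4. Compare RV = Σpᵢ(dᵢ − m)²/m² with the PDI.
5. Tabulate all three replicates with their weightings labelled, and judge uniformity from RV and PDI together.

RV will usually sit within 0.05 of the PDI, on either side. Her NTA mean should be about equal to the DLS diameter or up to 20% lower, although 25–40% lower is possible as PDI nears 0.3. Larger gaps call for monodisperse beads on both instruments and a search for aggregates.

These expectations rest on limited experience with extruded phosphatidylcholine, so she should see whether they hold over her next few batches. Agreement would support her report without proving that either instrument gives the true width.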